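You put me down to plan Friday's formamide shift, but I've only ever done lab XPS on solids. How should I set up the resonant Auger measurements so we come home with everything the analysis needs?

Plan around an absorption scan followed by electron spectra with a reference gas. Gases have no Fermi edge, and resonant bands change shape, so mix in a little argon and calibrate on its 15.760 eV line.

Ask the beamline scientist to help set up the inlet beforehand. Degas the formamide, start around 40 to 50 °C, and keep the line slightly warmer. Watch for water, and for ammonia, CO or HCN from overheating.

Finish one edge before starting another. The main π* resonances lie near 288 eV for carbon, 402 eV for nitrogen and 531.5 eV for oxygen. Scan the yield in 0.05 eV steps, then take spectra 5 to 10 eV below resonance, on its maximum and both flanks, and well above threshold for normal Auger. Cover about 5 to 70 eV binding energy, keeping the same kinetic window for normal Auger.

Use one pass energy, perhaps 100 eV, fixed slits and the magic angle of 54.7° to the polarisation if available. Check for detector saturation on resonance, save sweeps separately, and log flux, pressure and time.

Reserve a quarter of the shift for references, including argon alone, background and a repeat off-resonance scan after each series. If time runs short, drop the flanks first.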